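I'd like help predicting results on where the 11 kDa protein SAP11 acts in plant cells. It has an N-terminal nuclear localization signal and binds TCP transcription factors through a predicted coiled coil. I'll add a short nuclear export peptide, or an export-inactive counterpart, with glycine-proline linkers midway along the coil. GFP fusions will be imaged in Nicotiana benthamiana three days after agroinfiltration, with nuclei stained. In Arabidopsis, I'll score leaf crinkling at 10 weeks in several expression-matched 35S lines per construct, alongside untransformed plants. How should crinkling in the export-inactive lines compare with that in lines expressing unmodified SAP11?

Leaf crinkling depends on SAP11 binding and destabilizing TCP transcription factors. The export-inactive construct will therefore match unmodified SAP11 only if the insertion preserves both nuclear access and the binding surface.

Nuclear access is unlikely to suffer much. The N-terminal localization signal remains intact, the control peptide should not recruit the export machinery, and even the GFP fusion is small enough to enter by diffusion.

The binding surface is much more vulnerable. A coiled coil requires a continuous helix with hydrophobic residues recurring in a seven-residue pattern. Proline interrupts helical hydrogen bonding, and glycine favours flexibility, so glycine-proline linkers midway along the coil should break it. The intervening peptide also separates the two halves and disrupts their register. Activity could survive if one half bound TCPs alone or the insert looped out harmlessly, but an 11 kDa protein has only a short coil, and its halves are unlikely to be stable binding units. Although the coil is only predicted, substantial loss of binding is the likeliest outcome. This damage occurs whether or not the export peptide is functional, and matching expression will not correct it.

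The export-inactive lines should therefore show much less crinkling than lines expressing unmodified SAP11, probably resembling untransformed plants at 10 weeks, even though the fusion looks properly nuclear in Nicotiana. The export-active lines should also have largely smooth leaves, so their phenotype would say nothing about a need for nuclear localization. Both peptides should instead be placed at the C terminus, leaving the coil intact, and the export-inactive version should be checked for TCP binding or destabilization in a transient assay before stable lines are made. Reduced crinkling can be attributed to export only once that control behaves like unmodified SAP11.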